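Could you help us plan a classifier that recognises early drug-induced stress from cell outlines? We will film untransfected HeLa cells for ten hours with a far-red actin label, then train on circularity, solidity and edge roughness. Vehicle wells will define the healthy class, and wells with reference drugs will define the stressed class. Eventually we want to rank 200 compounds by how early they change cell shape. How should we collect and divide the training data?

Settle the label first, because your healthy class is only useful if staining leaves it healthy. SiR-actin, the usual choice, stabilises filaments and can give HeLa cells blebs and aggregates within six hours at 100 nM. Adding verapamil can produce blebs inside an hour. Your classifier could learn that blebbing is normal and miss drugs that cause it.

1. Stain with SiR-XActin, which binds much more weakly. Give 0.5–1 µM two hours beforehand at 37°C, with no verapamil or rinsing.
2. Make up every drug and vehicle addition in medium containing the same probe concentration, so that the signal holds.
3. Run a twelve-hour pilot, since the evidence for this probe comes from its developers. Take the lowest dose that outlines most cells, confirm in transmitted light that shape and blebbing match dye-free solvent controls, and look for fluorescent aggregates or thickened fibres.
4. Collect the training films, holding out whole plates for testing.
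5. Rank compounds by when their scores first stay outside the range of time-matched vehicle wells.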